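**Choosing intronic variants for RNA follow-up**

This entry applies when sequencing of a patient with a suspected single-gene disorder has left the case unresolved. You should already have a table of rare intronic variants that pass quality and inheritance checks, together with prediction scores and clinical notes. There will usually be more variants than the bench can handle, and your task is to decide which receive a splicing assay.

Shortlist branchpoint variants and nearby new acceptors independently of SpliceAI. Damaging branchpoint changes may score as low as zero, beyond the reach of a looser cutoff.

1. Overlay the whole table on experimental and predicted branchpoints 3–100 nucleotides before acceptors, because experimental maps alone leave large gaps.
2. Accept substitutions and deletions covering positions −2 through 0 relative to the branchpoint, in transcript orientation, since these bases support its recognition. If using BPHunter, demand at least 3 out of 10.
3. Prioritize motif loss, changes at 0 or −2, and introns with one branchpoint, because compensation is least likely there.
4. Mark all new acceptor dinucleotides between branchpoint and natural acceptor, since even weak ones can interfere.
5. Book assays for both classes according to segregation and phenotype, alongside general predictor hits. Never re-rank them together by SpliceAI, which would bury them.
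6. Run published positives through the workflow, because its sensitivity is uncertain. Insertions and distal or new branchpoints need other approaches.
7. Test for skipping and retention, as either can occur. Expect frequent negatives, and require further evidence before calling missplicing pathogenic.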